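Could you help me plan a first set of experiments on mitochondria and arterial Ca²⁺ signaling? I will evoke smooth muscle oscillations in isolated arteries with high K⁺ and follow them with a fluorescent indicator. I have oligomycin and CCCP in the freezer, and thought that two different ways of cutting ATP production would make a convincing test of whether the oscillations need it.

Add one more reagent, the mitochondrial antioxidant MitoTEMPO. Oligomycin raises reactive oxygen species (ROS), and this explains at least some of its suppression of oscillations in opened rat mesenteric arteries at 20°C. MitoTEMPO eases that suppression without altering CCCP's, so your two drugs could look alike while acting differently. Because reports from different groups conflict, begin by finding out what your arteries do.

First, cross three treatments (vehicle, 1 µM oligomycin and 1 µM CCCP) with the presence or absence of 10 µM MitoTEMPO. Take identically timed recordings before and after, and require continued oscillations with vehicle and with antioxidant alone.

Next, assay both total ROS and superoxide, as the latter can miss the change.

Then judge recovery against what MitoTEMPO does by itself. Don't attribute the recovered portion to ATP loss. If nothing recovers, make sure that any ROS increase was actually prevented. Leftover inhibition might reflect an ATP shortage, so reserve tissue and measure ATP for every treatment that still inhibits.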